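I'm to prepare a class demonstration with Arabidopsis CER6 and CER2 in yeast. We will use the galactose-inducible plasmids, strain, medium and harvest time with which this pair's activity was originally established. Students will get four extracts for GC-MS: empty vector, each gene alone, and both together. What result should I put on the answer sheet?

We'll be reading a longest product from just one set of culture conditions, which can understate what proteins are able to make. Maize pairs come to mind. With GAL1 and 48 hours on galactose they only raise amounts, although with GPD and 72 hours on glucose they reach 30:0, for reasons unknown.

To be misled like that, though, I'd need a pair whose extension doesn't show under the chosen regime. Mine is the Arabidopsis pair, under the very conditions in which its extension is known to show.

I'll induce with galactose as written. The sheet will say to expect products up to about 28 carbons from CER6, a profile like the empty vector's from CER2 alone, and a clear 30:0 peak from the two together.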